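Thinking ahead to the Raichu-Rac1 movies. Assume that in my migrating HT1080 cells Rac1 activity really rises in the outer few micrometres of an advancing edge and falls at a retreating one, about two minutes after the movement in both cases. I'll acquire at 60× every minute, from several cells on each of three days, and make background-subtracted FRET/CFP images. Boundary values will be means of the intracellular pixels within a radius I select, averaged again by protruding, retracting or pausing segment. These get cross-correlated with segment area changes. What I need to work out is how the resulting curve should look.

Let's start with what the ratio senses: the probe's conformation, set by local GEF and GAP activity. Advance followed by a rise gives us a positive product, and retreat followed by a fall does too, so the two reinforce each other when area change keeps its sign.

Could our radius hide this? A few pixels would be noisy, while ten micrometres would dilute the edge with interior signal. With a response a few micrometres deep, a radius of roughly one to three micrometres samples it well. Changing it within that range should mostly alter peak height.

What would we see without any Rac1 response? The curve should be flat, unless background error at thin edges or channel misregistration makes the ratio track movement. Those effects mainly involve the outermost dim pixels and tend to appear near zero lag, so they are unlikely to overwhelm the broader, delayed response we are assuming.

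We should therefore expect a broad positive peak, well below one, with activity following movement by about two minutes, or two frames. It sits at +2 minutes if we correlate movement at t with activity at t plus the lag, provided we assign area changes to interval midpoints. It should fade on either side, possibly dipping negative if the edge cycles regularly.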